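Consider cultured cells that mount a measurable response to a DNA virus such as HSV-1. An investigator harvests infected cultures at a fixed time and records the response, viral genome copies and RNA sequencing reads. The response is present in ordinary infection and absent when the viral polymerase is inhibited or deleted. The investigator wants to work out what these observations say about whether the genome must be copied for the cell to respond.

Viral RNA abundance, V, is roughly proportional to G × T, where G is template number and T is RNA accumulated per template. Inhibition and deletion both hold G at its input value, lowering V. A response requiring replication and one requiring high V therefore predict identical losses.

To separate them, keep G low while T is high. ICP4-deficient HSV-1 does this by overproducing immediate-early transcripts without replicating. Add it to the comparison.

V must also be measured. The viral share of a library is V/(V + H), where host RNA, H, varies with shutoff. A fixed spike-in supplies a constant denominator. Add it to equal total RNA before ribosomal depletion, verify stable rRNA, and estimate V = 10⁶ × viral reads/spike-in reads for each condition.

Necessity falls to one counterexample, so a response without amplification, checked by genome qPCR and a second response assay, disproves it. Absence of a response favors necessity only when V matches an inducing infection. Correlation with V does not prove causation, because the mutant also changes which transcripts are made.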